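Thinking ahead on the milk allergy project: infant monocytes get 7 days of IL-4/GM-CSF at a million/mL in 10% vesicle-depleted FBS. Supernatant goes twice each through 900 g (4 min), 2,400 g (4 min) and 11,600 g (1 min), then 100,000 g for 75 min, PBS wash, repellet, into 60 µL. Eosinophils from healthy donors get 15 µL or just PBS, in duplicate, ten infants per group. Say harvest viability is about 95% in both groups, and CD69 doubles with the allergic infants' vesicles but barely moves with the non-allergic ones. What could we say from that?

Let's follow the material out of the culture. Over seven days, our monocytes become dendritic cells and release vesicles, plus some debris. The short clearing spins remove cells and large fragments, but smaller fragments can reach the 100,000 g pellet. To explain our result, though, debris would have to be much more abundant or active in the allergic cultures. With about 95% viability in both groups, identical processing and nearly inactive non-allergic preparations, that is unlikely.

GM-CSF also travels in the supernatant and is a potent inducer of eosinophil CD69. Most leaves when we decant and wash, and both groups started with the same amount. If carryover were driving the response, we would expect the non-allergic preparations to raise CD69 too.

Finally, we resuspend in 60 µL and add a quarter to each well. Assuming equal culture volumes, we have matched doses by starting cells, so the difference could reflect more vesicles, more activity per vesicle, or both. Any of these would be a real difference between the cultures.

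We could therefore say that vesicle-enriched preparations from allergic infants' monocyte-derived dendritic cells activate healthy eosinophils, as measured by doubled CD69, while those from non-allergic infants barely do. Secreted vesicles are the likeliest cause. Particle-matched dosing would separate quantity from potency, and a density gradient would tie the activity more firmly to vesicles. We would not yet have shown that the effect is specific to milk antigen or causes the allergy.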